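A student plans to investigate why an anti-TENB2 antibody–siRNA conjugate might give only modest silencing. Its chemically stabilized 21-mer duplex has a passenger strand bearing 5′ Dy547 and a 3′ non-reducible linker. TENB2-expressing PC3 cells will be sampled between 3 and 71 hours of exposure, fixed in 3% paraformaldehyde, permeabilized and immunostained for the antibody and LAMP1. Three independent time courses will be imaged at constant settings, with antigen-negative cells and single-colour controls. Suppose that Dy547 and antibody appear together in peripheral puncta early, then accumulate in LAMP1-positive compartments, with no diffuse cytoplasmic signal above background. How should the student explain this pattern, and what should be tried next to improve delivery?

Dy547 tracks the passenger strand, antibody staining tracks the carrier, and LAMP1 marks late endosomes and lysosomes. Could the unlabelled guide travel elsewhere? A stabilized 21-mer duplex should stay paired at endosomal pH and 37 °C, and the strands normally separate during Argonaute loading, after reaching the cytosol. The dye is therefore a fair reporter of bulk siRNA trafficking.

The pattern indicates that the conjugate is internalized and carried to lysosomes, with little endosomal escape. A small cytosolic fraction, below the imaging background, would account for the modest silencing. The student should next promote escape, for example by adding a pH-responsive endosomolytic peptide or polymer, and measure whether knockdown improves without toxicity.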